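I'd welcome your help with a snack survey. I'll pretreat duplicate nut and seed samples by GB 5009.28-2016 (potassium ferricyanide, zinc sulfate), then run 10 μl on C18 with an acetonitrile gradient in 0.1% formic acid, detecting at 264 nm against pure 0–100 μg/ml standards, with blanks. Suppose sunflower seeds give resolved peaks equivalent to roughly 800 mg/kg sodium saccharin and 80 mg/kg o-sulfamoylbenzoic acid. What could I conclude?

I'll start with what reaches the detector. Assuming the usual 2 g made up to 50 ml, your results correspond to about 32 and 3.2 μg/ml, both within the calibration range, although the smaller needs low standards to support it.

Could starch, fat or protein change the response relative to pure standards? That would be a serious concern with electrospray, where components compete for ionisation, but absorbance has no such competition. Defatting and clarification remove most of this material, and the separated analytes are measured in essentially the same mobile phase as the standards. Some could be lost with the precipitate, but these water-soluble compounds should extract well. I'd expect errors of roughly 10–20% at most, which wouldn't alter the picture, and a spiked portion would measure the loss.

Could something else absorb at the same retention time? Residual ferricyanide should elute near the solvent front and show in your blanks. Sunflower phenolics and roasting products also absorb here, but a hidden compound would need to be abundant and coelute closely to account for a resolved saccharin peak this large. The smaller peak is more vulnerable, so I'd compare its spectrum with the standard's before a formal report, though nothing you describe suggests interference.

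I would conclude that these seeds contain about 0.8 g/kg sodium saccharin, consistent with deliberate sweetening, and about a tenth as much o-sulfamoylbenzoic acid, with the latter identified by retention time. The acid is a known hydrolysis product, so formation during processing is plausible, but the survey can't distinguish that from storage or an impurity in the sweetener. For comparison with a legal limit, I'd convert to free saccharin, roughly 0.7 g/kg from the anhydrous salt or 0.6 g/kg from the dihydrate.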